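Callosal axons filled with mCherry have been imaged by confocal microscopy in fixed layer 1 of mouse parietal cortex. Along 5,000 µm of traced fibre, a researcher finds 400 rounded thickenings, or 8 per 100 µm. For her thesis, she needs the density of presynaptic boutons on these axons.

A thickening appears wherever an axon holds extra cytoplasm, whether that surrounds synaptic vesicles, a mitochondrion or nothing distinctive. These kinds overlap in size. Meanwhile, a synapse on a slender stretch produces no thickening at all. Her count therefore both gains and loses entries.

First remove the gains. If a proportion p of thickenings are synaptic, she has found 400p real boutons.

Next restore the losses. If those represent a proportion s of all presynaptic sites, the total is 400p / s. Dividing by length gives **8p / s per 100 µm**.

The images supply neither proportion. Evidence from elsewhere is limited and mixed, with pathway and method still entangled, so she should test her own tissue. In matched volume electron microscopy, scoring her thickenings gives p, and also searching between them gives s. Her interval should include both uncertainties and variation among axons or animals.

Otherwise, she should report 8 thickenings per 100 µm with explicit assumptions. Assuming p from 0.6 to 0.95 and s from 0.7 to 0.95, for example, gives a sensitivity range of about 5 to 11 boutons per 100 µm.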